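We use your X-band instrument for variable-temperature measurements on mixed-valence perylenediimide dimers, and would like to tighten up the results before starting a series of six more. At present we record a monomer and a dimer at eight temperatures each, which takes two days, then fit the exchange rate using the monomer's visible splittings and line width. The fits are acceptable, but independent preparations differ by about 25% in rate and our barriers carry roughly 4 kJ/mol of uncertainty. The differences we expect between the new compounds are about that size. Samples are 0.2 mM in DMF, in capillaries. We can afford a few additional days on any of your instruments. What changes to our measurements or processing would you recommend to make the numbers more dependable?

We would spend the extra days on monomer ENDOR and on sample controls. Visible splittings leave smaller couplings hidden in the line width, although exchange averages these too, which can bias rates and barriers even when fits look acceptable. Measure them by ENDOR, in solution if the signal allows and otherwise frozen, and include them explicitly. Refit the monomer's residual width at each temperature so they aren't counted twice, then fix it for the dimer. Fitting your existing data both ways will show how large the bias is.

That won't explain the 25% scatter between preparations, which more likely comes from oxygen, degree of reduction or intermolecular exchange. Use fresh, dry, amine-free DMF, seal the capillaries under inert gas, and check the reduction level by UV-vis-NIR. Compare 0.2, 0.1 and 0.05 mM once, and work where the fitted rate stops changing.

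Check the temperature with a thermocouple in a DMF-filled capillary, allow ten minutes to equilibrate, and repeat the first point at the end. Keep modulation below a third of the narrowest width and power below saturation. Extend the range as far as the spectra remain sensitive to rate, down to about 220 K.

Fit all temperatures together, with a shared barrier and a separate prefactor for each of three preparations. A constant 25% rate error leaves the slope untouched, so temperature-dependent errors matter most. Try this on one existing dimer, aiming for 1 to 2 kJ/mol. If that proves unreachable, compare rates at a common temperature, where 4 kJ/mol means about fivefold for similar prefactors.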